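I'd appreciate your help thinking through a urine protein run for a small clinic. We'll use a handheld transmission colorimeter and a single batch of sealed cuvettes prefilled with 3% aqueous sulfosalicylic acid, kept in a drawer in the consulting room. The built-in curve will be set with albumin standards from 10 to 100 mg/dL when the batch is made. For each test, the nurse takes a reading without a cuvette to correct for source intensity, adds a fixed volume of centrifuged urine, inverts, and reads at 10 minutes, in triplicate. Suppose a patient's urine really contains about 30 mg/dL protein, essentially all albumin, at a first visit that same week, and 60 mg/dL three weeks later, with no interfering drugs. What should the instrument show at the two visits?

Sulfosalicylic acid denatures and precipitates protein, producing a fine suspension that scatters light out of the beam. The colorimeter converts that loss of transmission into concentration using your albumin curve. The response depends on protein type, timing and temperature, but your patient's protein matches the standard, the reading time is fixed, and ordinary room temperature variation should have only a modest effect. The reading without a cuvette takes care of changes in source brightness.

Since the curve is set only once, it also matters whether the reagent changes during three weeks in a drawer. It would have to lose a substantial part of its acid strength or become cloudy. Sulfosalicylic acid is a stable small molecule whose aqueous solution keeps for many months at room temperature. At 3% it is acidic enough to suppress microbial growth and is in large excess over the protein, while the seals prevent evaporation and the drawer excludes light. Storage for this long should make no measurable difference, and the original calibration should still apply.

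Both concentrations lie comfortably within your standards, and centrifugation removes cells and debris that would otherwise add turbidity. The instrument should therefore show about 30 mg/dL at the first visit and about 60 mg/dL three weeks later. Triplicates might scatter by roughly 10%, so the doubling in urine protein concentration will be clear.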